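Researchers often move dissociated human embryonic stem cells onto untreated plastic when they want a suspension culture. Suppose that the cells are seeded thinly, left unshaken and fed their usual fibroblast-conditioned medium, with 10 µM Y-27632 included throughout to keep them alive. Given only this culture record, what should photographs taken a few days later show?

Arrangement follows from how cells grip each other and the dish. Y-27632 blocks ROCK, lowering myosin II activity and weakening the first grip. Together with conditioned medium, it also permits the second, even on untreated polystyrene. Thinly seeded cells should therefore self-renew mostly as attached individuals, despite the expectation of floating aggregates.

Always read surface, medium and dose together, because Matrigel would preserve colonies and mTeSR on this plastic would prevent attachment. Photograph the dish bottom on days 2–3, then confirm that most Oct3/4-positive cells lack lines of E-cadherin joining them to neighbors.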